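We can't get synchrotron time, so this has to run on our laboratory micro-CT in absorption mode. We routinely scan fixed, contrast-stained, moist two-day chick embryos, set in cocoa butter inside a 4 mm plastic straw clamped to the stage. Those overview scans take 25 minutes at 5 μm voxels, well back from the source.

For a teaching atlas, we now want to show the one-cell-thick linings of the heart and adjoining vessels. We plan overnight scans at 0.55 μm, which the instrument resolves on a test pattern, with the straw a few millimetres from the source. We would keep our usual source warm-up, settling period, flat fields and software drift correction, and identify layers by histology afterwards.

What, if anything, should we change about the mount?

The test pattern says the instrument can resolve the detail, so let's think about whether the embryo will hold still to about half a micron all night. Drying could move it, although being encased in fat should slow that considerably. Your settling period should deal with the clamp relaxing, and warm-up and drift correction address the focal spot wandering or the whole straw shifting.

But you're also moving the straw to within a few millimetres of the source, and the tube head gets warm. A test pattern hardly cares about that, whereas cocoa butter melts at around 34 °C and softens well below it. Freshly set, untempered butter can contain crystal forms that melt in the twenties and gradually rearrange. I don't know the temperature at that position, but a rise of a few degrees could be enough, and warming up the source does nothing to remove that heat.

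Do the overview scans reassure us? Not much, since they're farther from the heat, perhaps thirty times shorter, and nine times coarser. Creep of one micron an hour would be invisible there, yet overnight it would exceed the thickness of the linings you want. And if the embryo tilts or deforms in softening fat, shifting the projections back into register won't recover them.

Can we stop the straw getting warm in the first place? Your butter already cushions the embryo and keeps it from drying, and re-embedding in something harder could distort the very linings you're after. A warm tube head facing the straw delivers some of its heat as infrared, and the metallised plastic used in emergency blankets reflects that well while being nearly transparent to X-rays. It also takes up almost none of your working distance.

I couldn't tell you from theory alone that this would be enough. It's been found experimentally that shielding of this kind tends to keep thin membranes sharper and less collapsed, and lets cocoa butter serve for submicron scans. The size of the gain is poorly documented and may depend on your scanner.

So I'd leave the embryo in its butter and straw, and wind a few tight layers of reflective Mylar over it, taped above and below the field of view. Make sure the wrap clears the source all the way round. Then let it settle in the scanning position and take two projections at the same angle, several minutes apart. If the tissue has moved, add layers and repeat; once it holds still, start your overnight scan.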